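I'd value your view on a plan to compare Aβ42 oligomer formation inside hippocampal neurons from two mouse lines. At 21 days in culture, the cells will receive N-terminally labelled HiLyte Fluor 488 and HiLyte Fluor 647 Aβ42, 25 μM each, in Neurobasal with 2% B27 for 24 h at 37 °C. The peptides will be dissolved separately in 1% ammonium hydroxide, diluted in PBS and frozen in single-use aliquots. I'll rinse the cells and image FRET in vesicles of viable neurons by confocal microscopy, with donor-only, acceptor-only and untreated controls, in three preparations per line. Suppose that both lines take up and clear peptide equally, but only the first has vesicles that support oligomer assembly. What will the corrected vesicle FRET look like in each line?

FRET reports that donor and acceptor peptides lie within a few nanometres, wherever they first met. So could they meet before uptake? You have 50 μM Aβ42 in total, far above the roughly submicromolar threshold for aggregation, and a day at 37 °C. Ammonium hydroxide helps the stocks start monomeric, but won't prevent assembly in neutral medium. Mixed aggregates will form there, and both lines will internalise them equally.

I'd therefore expect clear vesicle FRET in both lines, possibly at similar levels, with any extra assembly in the first masked. Your controls won't distinguish these origins. Try submicromolar, sequential donor and acceptor pulses with washing between, and check cell-free medium for FRET.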